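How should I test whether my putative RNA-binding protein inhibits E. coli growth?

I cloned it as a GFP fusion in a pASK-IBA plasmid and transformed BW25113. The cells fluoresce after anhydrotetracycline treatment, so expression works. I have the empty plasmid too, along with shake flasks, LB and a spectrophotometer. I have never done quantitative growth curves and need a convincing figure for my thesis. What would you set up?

Most people would put the inducer in at inoculation to capture the whole exponential phase. Unfortunately, that can inhibit cells carrying an empty tet-inducible plasmid. You would exaggerate toxicity by comparing with uninduced cells, or perhaps miss it by comparing with the struggling empty vector. Testing inducer on plasmid-free cells will not catch this, because they grow normally. The mechanism is unknown, but delaying induction can avoid the problem while leaving growth arrest visible.

1. Pick three or more colonies each of the fusion and empty-vector strains and grow them overnight. Include untransformed BW25113 without antibiotic.
2. Dilute to OD600 0.05 in inducer-free LB.
3. Let each culture reach OD600 0.5, then split it between 0.2 µg/mL anhydrotetracycline and solvent alone. This wait matters more than anything else here.
4. Measure immediately and at 30-minute intervals for four hours. Dilute any sample above your instrument's linear range.
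5. Choose an endpoint beforehand, say two hours, and compute D = log2(endpoint OD / OD at the split). Use doublings because exponential growth ends soon after induction.
6. Compute ΔD = D(induced) − D(uninduced) for every pair. Inhibition appears as a more negative ΔD for the fusion than for the empty vector.

Your figure should show the two empty-vector curves lying on top of each other. If they do not, try less inducer or a later addition, and make sure the protein is still expressed. Do not skip this check, since 0.5 has been examined under few conditions, and the schedule above is simply a practical choice.

If the result is positive, replace GFP with a small tag and repeat. Check cell shape too, as filamentation makes OD misleading. If it is negative, the short window may have missed a weak or slow effect. To lengthen it, induce the empty vector at 0.1, 0.25 and 0.5, then rerun at the lowest density that does it no harm.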